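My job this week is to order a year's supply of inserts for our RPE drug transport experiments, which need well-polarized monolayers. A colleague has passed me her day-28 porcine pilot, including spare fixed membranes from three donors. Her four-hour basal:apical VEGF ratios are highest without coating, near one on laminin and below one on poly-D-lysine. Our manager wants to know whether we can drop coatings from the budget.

This purchase depends on which surface polarizes cells best, and those ratios can't tell me. Over four hours, coated cultures can appear unpolarized or backward by VEGF despite correctly organized membranes.

Before ordering, I'll section her spare membranes and stain for BEST1. For each side I'll divide summed fluorescence by signal area, then take basolateral over apical, expecting more than one in polarized cells. I'll budget for the surface with the highest mean across donors, keeping VEGF as background evidence. If donor variation covers the differences, resistance, morphology and culture success will decide.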